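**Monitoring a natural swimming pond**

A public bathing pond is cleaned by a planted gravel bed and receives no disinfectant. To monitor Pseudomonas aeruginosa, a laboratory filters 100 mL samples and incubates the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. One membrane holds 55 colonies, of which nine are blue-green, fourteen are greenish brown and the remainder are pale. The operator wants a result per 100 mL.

The fourteen greenish-brown colonies are what an experienced analyst notices. P. aeruginosa often takes a brown tinge on this medium, and counting only blue-green colonies can miss over half of it in pond water. There are therefore 23 presumptive colonies here.

Some may be other pond bacteria, which can grow on a filter yet fail on the agar beneath it. Nearly all genuine P. aeruginosa grow in both positions, so three more plates provide an inexpensive confirmation.

1. Streak all 23 directly onto the same medium, with no more than eight on a plate.
2. Incubate for 21 ± 3 hours at 41.5 °C.
3. Count the streaks showing blue, green or brown growth, including mixed shades. Because 100 mL was filtered, this is the count per 100 mL.

Allow for roughly one in seven dropping out, compared with one in four for treated effluent. Evidence for naturally contaminated ponds is thin. Check locally by subculturing every colony from several membranes onto non-selective agar in parallel and identifying them by MALDI-TOF. The failures should almost all be other species.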